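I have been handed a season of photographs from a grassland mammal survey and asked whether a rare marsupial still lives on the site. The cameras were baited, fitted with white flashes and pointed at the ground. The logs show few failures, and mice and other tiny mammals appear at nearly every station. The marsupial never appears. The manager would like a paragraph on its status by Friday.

A camera records only animals that come to it, and willingness to come differs between species. The mice therefore tell me only that the equipment worked. Resident Julia Creek dunnarts can turn up on such cameras about a tenth as often per night as in box traps, even while smaller animals visit freely.

So what I need most is my target's detection rate with this setup at occupied sites. A relative's rate won't do. If nobody has one, I will ask to alternate cameras and box traps on occupied ground, with camera bait removed during trapping. Other labs report mixed results, so that also checks whether the problem applies here.

I will divide independent detections by working trap-nights to get p, requiring ten minutes between photographic events. For our n camera-nights, the chance of at least one detection is P = 1 − (1 − p)^n. I will repeat this at the count's Poisson limits, remembering that a sparse or patchy population makes the answer optimistic.

Friday's paragraph will state P. If it is low or unknown, I will write "inconclusive" and claim neither absence nor scarcity.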